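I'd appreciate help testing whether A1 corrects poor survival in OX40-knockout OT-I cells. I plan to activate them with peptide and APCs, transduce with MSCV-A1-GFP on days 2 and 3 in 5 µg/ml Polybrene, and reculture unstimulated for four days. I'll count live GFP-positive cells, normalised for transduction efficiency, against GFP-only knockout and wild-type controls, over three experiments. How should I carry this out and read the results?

Your design will answer this: A1 corrects the defect if live GFP-positive knockout recovery rises above the GFP-only knockout control towards wild type. Measure GFP percentage about a day after the last transduction, wash, and replate equal live numbers without peptide. After four days, use counting beads and a viability dye, divide recovered GFP-positive cells by their input, and compare groups within each experiment.

The vector controls share the Polybrene and infection stress, and should confirm the knockout deficit. Retroviral A1 may exceed natural levels and could help wild-type cells too, but you are asking whether supplying A1 is sufficient to keep knockout cells alive. Restored recovery shows that, whatever the expression level.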